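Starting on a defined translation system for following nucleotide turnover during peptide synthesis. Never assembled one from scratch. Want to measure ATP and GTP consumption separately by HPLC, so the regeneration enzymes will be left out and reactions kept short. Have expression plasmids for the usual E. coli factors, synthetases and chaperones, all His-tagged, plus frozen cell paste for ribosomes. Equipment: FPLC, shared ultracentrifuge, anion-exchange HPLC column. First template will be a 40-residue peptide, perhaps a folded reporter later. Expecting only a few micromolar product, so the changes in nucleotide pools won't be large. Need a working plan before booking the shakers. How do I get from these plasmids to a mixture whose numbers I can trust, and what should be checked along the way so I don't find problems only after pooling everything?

Build around minimising background hydrolysis, which could swamp your signal, and contaminating nucleoside diphosphate kinase (NDK), which makes GTP consumption look like ATP consumption.

1. Purify factors and required synthetases individually by nickel, then ion exchange. Store EF-Tu with GDP. Skip chaperones, especially trigger factor, which can retain NDK activity despite repurification. If your later reporter needs it, use a batch that tests clean.
2. Salt-wash ribosomes (0.5 M ammonium chloride), then gradient-purify.
3. Before pooling, test every stock, including tRNA, for RNase, ATP/GTP hydrolysis and nucleotide interconversion (ATP plus GDP reveals NDK). Repurify offenders and confirm synthetase charging.
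4. Verify translation with regeneration first, using purified mRNA, about 1 µM ribosomes, formyl donor and pyrophosphatase.
5. Omit regeneration, try 0.5 mM each nucleotide, and retitrate magnesium. Sample over 15 minutes, quenching with cold formic acid and checking spike recovery.

Measure AMP, ADP and GDP appearance against no-mRNA controls, and quantify peptide independently. Expect roughly 40 AMP and at least 80 GDP per peptide. Precharge tRNA before taking time zero.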